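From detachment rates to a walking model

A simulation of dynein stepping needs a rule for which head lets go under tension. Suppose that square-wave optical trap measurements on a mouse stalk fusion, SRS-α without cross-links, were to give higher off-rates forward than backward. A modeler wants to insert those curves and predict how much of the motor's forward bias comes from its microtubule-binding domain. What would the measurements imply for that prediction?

Most people would fit one curve per direction and put both straight into the simulation. The model would then inherit a bias that depends on the measurement protocol. For this fusion, faster forward release appears under trap jumps, whereas slow ramps give lower forward rates, similar backward rates and no detectable asymmetry. Whether jumps alter the bond or the assays merely sample it differently is unsettled.

Before fitting, obtain both kinds of data from one preparation. Produce ramps by driving the stage in each direction beneath a stationary trap at a nominal 5.6 pN/s, keeping initially unloaded attachments. Convert ruptures above 0.5 pN using k(F) = r(F)p(F)/S(F). Here r is the force slope over the last 200 ms, p is the rupture-force probability density, and S is the surviving fraction. Compare rates only where both datasets are well populated.

Neither result automatically transfers to a whole motor, and the nucleotide-free yeast motor domain remains asymmetric under ramps. Use jump parameters where the assays agree. Where they conflict, run the model with each set and report the predicted bias as dependent on protocol.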